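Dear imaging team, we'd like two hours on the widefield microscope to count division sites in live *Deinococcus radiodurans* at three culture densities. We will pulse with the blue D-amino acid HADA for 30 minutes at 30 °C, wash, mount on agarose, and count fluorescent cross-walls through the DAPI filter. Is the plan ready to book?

Your count depends on one probe labelling every site of interest. Incorporated labels can skip a structure even while it is being built, and the images give no warning of the omission. If HADA skips septa, you will underestimate division and mistake sisters for single cells.

There is reason to check. In this species, a 30-minute pulse of the related probe BADA lights up the outer wall while growing septa stay essentially dark. The cause is unknown, and the smaller HADA may or may not do likewise.

Please book a pilot first. Add 15 µM Nile Red for the final 15 minutes, wash, and image blue and red separately. If every septum in the membrane channel is also blue, proceed. If some are only red, that contrast may be useful for tracing wall growth in a chase, but counterstain all your samples and take your counts from the red channel.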